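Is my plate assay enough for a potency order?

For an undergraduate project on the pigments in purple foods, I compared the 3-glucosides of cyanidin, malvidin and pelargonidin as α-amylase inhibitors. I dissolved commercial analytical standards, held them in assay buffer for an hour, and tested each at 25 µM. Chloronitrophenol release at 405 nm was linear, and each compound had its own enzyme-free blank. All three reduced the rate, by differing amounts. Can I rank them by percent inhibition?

Best answer: Your compounds are commercial monoglucosides at a low concentration, and absorbance is a reasonable way to rank those. Go ahead.

This readout can mislead with preparations made from black carrot, including HPLC isolates. They can inflate apparent chloronitrophenol release despite blank subtraction, possibly through co-purified compounds, so a null result from them needs a non-optical check such as calorimetry. You have no such preparation and no null result. You are also below roughly 50 µM, above which the pigment's own absorbance overwhelms the signal.

Fit the initial slope of each well, subtract the matching blank slope, and calculate:

Percent inhibition = 100 × (1 − corrected sample slope/corrected control slope).

Report the mean and uncertainty from independent repeats, and leave compounds tied when the data cannot separate them. Call the result a ranking at 25 µM, because one concentration establishes neither an inhibition constant nor a mechanism. Labs do not always agree about anthocyanin potency, so check that your order holds with freshly prepared solutions in the same plate assay.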